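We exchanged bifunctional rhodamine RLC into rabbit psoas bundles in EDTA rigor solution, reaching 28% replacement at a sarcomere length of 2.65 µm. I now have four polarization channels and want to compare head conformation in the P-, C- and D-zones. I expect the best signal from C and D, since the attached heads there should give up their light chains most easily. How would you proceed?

Plan on the P-zone being brightest instead. During your exchange, overlap began a little over 0.2 µm from the M-line, leaving much of that zone exposed. Reaching a site apparently matters more than strain loosening its RLC.

Fit total intensity with three zonal densities, ρ, convolved (⊗) with your measured point spread function (PSF). Then obtain conformation from the orientation order parameter, fitting observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

Other groups' findings vary, so repeat both fits with uniform density. P2 will probably change little, but verify that.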